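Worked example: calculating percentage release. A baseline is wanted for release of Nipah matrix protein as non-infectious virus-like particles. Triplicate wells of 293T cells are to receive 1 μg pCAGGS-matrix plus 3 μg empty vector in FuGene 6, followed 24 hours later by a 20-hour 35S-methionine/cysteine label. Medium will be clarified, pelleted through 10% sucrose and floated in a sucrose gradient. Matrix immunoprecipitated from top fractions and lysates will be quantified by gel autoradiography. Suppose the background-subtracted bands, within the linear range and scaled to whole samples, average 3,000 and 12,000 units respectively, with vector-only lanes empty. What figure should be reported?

Your denominator needs to include both released and cell-associated matrix, so it is 3,000 + 12,000 = 15,000 units. Both bands are linear and already scaled to whole samples.

One thing that could run out over 20 hours is the label. Roughly 100 μCi supplies only about 0.1 nmol of methionine, whereas a million growing cells use roughly tens of nanomoles a day, so incorporation could tail off, depending on the unlabelled supply. However, both bands come from the same labelled protein pool, so their ratio still describes where that pool ended up at harvest.

Recovery is the other consideration. Enveloped particles, at roughly 1.15 to 1.2 g/mL, readily pellet through 10% sucrose at about 1.04 g/mL, and then float in denser sucrose, leaving free protein behind. Some handling loss is likely, but even losing a fifth of the particles would only mean a true value near 24%, and later samples will go through the same steps.

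Report 20% release, calculated as 100 × 3,000/15,000. Describe it as the share of recovered labelled matrix in the floated particle fraction after the 20-hour label, and give the mean and spread of the percentages from your three wells.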